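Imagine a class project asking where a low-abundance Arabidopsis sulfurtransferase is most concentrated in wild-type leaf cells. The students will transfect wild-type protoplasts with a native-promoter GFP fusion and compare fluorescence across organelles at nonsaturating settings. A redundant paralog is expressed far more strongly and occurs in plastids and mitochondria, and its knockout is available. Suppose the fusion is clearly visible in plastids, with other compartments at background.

Question 1. For what kind of question would these images be insufficient?

They could fall short if the aim were to list every compartment the enzyme can reach. Native-promoter BOLA1-GFP, for instance, labels only plastids in wild-type leaf protoplasts but also mitochondria when its abundant paralog BOLA4 is missing. A full list calls for both genotypes and a strong-promoter fusion in wild type.

Question 2. Could that effect change the class's answer?

It could not, because they are asking where the enzyme is most concentrated in wild type. A pool too dim to detect would rank below the clearly visible plastid pool. A pool that formed only in a mutant or under overexpression would lie outside their question. The available knockout would therefore add nothing they need.

Question 3. What should the students do and conclude?

They should set background with appropriate controls, confirm overlap with chlorophyll in single sections, and check that the pattern holds across transfected cells. They should then report, from wild-type imaging alone, that the fusion is predominantly in plastids.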